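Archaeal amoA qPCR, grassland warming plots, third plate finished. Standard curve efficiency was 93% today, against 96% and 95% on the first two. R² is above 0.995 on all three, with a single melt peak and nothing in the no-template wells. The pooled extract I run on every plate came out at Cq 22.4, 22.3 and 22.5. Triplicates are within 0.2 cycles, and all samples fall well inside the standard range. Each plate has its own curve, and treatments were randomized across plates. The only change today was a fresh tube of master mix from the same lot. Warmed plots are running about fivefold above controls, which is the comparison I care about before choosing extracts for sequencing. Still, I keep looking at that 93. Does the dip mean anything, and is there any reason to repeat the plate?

The dip means nothing of concern, and I wouldn't repeat the plate. Efficiencies of 93%, 95% and 96% are ordinary variation between runs and all sit within the usual 90 to 110% range. They correspond to slopes of about −3.50, −3.45 and −3.42, a spread that small pipetting differences in the standards can easily produce. There's no reason to suspect the fresh master mix.

Your best evidence is the pooled extract, which stayed within 0.2 cycles across all three plates, as tight as your triplicates. Each plate also has its own curve, and randomizing the treatments keeps any small plate effect from masquerading as warming.

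For scale, a Cq gap that gives a fivefold difference at 96% efficiency gives about 4.8-fold at 93%, so your comparison would stand even if you used the wrong plate's slope.

Quantify today's samples against today's curve, report efficiencies of 93 to 96% with R² above 0.995, and mention the pooled extract as your check between plates. Then go ahead and choose the extracts for sequencing.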